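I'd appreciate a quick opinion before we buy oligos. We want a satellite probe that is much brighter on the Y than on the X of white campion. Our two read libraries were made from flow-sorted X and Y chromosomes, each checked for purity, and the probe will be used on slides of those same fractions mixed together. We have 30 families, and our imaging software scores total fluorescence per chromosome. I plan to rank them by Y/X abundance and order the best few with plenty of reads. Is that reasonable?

Yes, go ahead. Ranking by bias becomes unreliable when the reads come from whole male and female genomes. Autosomal copies then dilute real enrichment, and autosomal differences between individuals can imitate it. In that setting, particularly when band position is useful, you would reserve at least half your probes for families chosen regardless of ratio.

Your libraries and slides contain sorted X and Y chromosomes, so the autosomal contribution is essentially gone. You are also scoring total brightness, which is the property your comparison predicts. There is no reason to spend probes on unbiased families.

1. Divide each family's read count by its library total, then multiply by the chromosome's approximate length to estimate the amount per chromosome.
2. Rank by the Y amount divided by the X amount, placing well-supported families with no X reads at the top.
3. Order the leading few that are abundant enough to give a strong signal.
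4. Hybridize each fraction separately to confirm the contrast, since library amplification can distort repeat counts. Set your intensity threshold from those slides, then score the mixtures.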